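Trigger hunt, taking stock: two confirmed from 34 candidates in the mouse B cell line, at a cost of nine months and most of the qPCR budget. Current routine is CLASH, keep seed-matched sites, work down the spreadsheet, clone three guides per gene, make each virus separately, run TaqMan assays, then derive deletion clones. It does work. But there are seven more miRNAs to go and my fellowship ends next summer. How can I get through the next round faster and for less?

I would test far fewer candidates, about three per miRNA, because a seed match says little about decay. If your spreadsheet is sorted by reads, re-sort it, since counts largely reflect expression, binding and ligation. Keep UTR or noncoding RNA sites expressed in your line, with at least six consecutive pairs in the miRNA's last 13 nucleotides, at most seven consecutive mismatches after the seed, and positive phyloP scores for both paired segments. Rank by RNAhybrid energy for the miRNA's 3′ region alone, most negative first, as that pairing usually drives decay. Add chimera enrichment after Zswim8 loss if you have it. This ranking may not hold everywhere, so check that it puts your two confirmed triggers near the top of the old 34.

Then test all seven miRNAs together. Electroporate Cas9 with synthetic guide pairs flanking each site, and assay the bulk population after five to seven days. That removes cloning, virus and clone picking. Combine two or three candidates for different miRNAs per well, since the miRNA that rises identifies the site. Check deletion efficiency by PCR, and include nontargeting guides, Zswim8 guides and a known trigger.

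If the line electroporates poorly or synthetic guides cost too much, use CRISPRi with two guides per vector and make virus in plates. It is especially attractive if you already have the line.

Measure only the relevant miRNAs and one normaliser. Retest hits singly, saving small RNA sequencing for these to confirm that the passenger strand stays flat.

Start with the miRNAs that respond most to Zswim8 loss, where partial editing will still show. If one yields nothing, delete its top two sites together to check redundancy, then relax the filters or move on.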